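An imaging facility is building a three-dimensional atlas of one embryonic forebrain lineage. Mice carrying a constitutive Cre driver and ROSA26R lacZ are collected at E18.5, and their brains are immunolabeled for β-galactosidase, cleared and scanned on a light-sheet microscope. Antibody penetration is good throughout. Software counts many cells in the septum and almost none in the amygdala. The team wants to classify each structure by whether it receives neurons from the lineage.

Each counted cell is the end of a chain: a progenitor recombines the reporter, its descendant settles in a structure, and that descendant makes enough β-galactosidase to be seen. For N descendant neurons, a recombined fraction r and a detectable fraction d among those recombined, the expected neuronal count is C = N × r × d. A count near zero constrains N only if r and d are known to be substantial. Scanning the entire brain establishes neither.

Start with r, because ROSA26R can label most adult forebrain neurons when the driver suits them. Verify Cre activity in the progenitors before amygdala neurons are born, and remove any neomycin cassette from the driver. With an inducible version, compare pulses on consecutive days, each acting roughly 12 to 48 hours later.

Next consider d. Some neurons in Fgf8-CreER and Fgf17-CreER lineages seem to escape ROSA26R labeling even at E18.5, and nobody knows why. Experience is mixed across labs, and these qualitative observations supply no value for d, so test the lineage at hand.

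To do so, hold N fixed and change the reporter. Cross the driver separately to ROSA26R and Tau-lox-STOP-lox-mGFP-IRES-nLacZ, then compare identically processed E18.5 brains at the same anatomical levels. Amygdala label seen only with Tau indicates a ROSA26R false negative. Tau does not show progenitors, so retain ROSA26R to locate them.

For mature identities, co-stain Tau brains at about six weeks. With B double-positive, R reporter-positive and M marker-positive cells, B/R gives lineage composition and B/M gives the subtype's labeled share. When M is small, even sparse label can cover most of it. The largest B/M roughly bounds recombination efficiency from below.

Check unexpected signal by Cre in situ hybridization, adding no-tamoxifen controls for inducible drivers. Meanwhile, classify the amygdala as "no clear contribution detected," stating the driver, age and reporter.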